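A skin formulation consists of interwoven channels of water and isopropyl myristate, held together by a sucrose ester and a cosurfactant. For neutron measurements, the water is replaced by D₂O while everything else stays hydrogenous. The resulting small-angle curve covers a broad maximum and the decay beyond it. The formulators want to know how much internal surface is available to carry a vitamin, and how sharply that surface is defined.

Start with a sharp step in scattering length density, which gives I = Kq⁻⁴, with K proportional to area. Gaussian blurring multiplies this by exp(−q²t²). Dividing by Q = ∫q²I dq cancels the contrast, giving S/V = πφ(1−φ)K/Q, where φ is oil's share of oil plus water.

Hydrated sucrose heads probably add a thin layer, contributing a sheet-like term:

I ≈ Kq⁻⁴(1 + bq²)exp(−q²t²).

For small bq², the bracket approximates exp(bq²). A one-step fit therefore looks good while returning t² − b in place of t². Excess intensity absorbed into K also inflates S/V. This explanation is untested, and contrast variation would probe it.

Two checks follow. First, after subtracting an independently constrained background, q⁴exp(q²t²)I must be flat if one step suffices. Second, because flatness can conceal the cancellation, we need a length independent of K. The Teubner–Strey peak period d provides it, since bicontinuous geometry predicts (d/2)(S/V)/[φ(1−φ)] ≈ 6–7. Higher values suggest excess area.

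Given a plateau, report S/V and t as apparent. If a shoulder persists, withhold them and report d, optionally with the model-dependent estimate S/V ≈ 14φ(1−φ)/d.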